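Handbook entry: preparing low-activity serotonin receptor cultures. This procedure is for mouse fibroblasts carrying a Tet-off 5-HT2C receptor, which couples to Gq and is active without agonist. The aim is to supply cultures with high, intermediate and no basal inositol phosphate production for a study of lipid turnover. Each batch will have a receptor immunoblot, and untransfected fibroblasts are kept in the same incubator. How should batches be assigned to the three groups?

1. Assign batches by measured signal, because protein can be a poor guide. With the viral receptor US28 in inducible HEK cells, about half the raw signal survives removal of over 90% of the protein. Whether 5-HT2C behaves similarly needs checking here.
2. Grow unrepressed cells, a 1–1000 pg/ml doxycycline series and untransfected cells under matched conditions, so that their readings are comparable.
3. Label with tritiated myo-inositol and allow three hours of accumulation in 20 mM lithium chloride. Divide inositol phosphate counts by total incorporated label to correct for labeling differences.
4. Confirm that unrepressed cells exceed untransfected cells, then subtract the untransfected value throughout. Raw readings contain background, and fully repressed cells may still signal.
5. Blot at several exposures to capture faint bands, and plot corrected signal against protein. Choose the high and intermediate batches from this plot.
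6. Use untransfected cells for the no-activity group. Accept a repressed batch as a substitute only if its signal matches theirs, however blank its lane.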